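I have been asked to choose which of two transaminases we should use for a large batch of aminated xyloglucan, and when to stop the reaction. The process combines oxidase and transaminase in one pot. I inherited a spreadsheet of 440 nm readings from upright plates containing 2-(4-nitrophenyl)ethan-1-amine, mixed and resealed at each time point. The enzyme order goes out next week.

Both decisions depend on trustworthy progress curves, and these readings came from opaque suspensions of red precipitate. I know neither the size nor the direction of their errors, so I cannot correct them. I need a rerun in which the solid gathers on an adhesive seal as a transparent layer.

I will make four 200 µL wells per enzyme, with polymer, oxidase, 0.15 mg/mL transaminase, 10 mM donor and 20 µM pyridoxal phosphate in 50 mM HEPES, pH 7.5. After sealing tightly with optically clear PCR film and reading a baseline, I will incubate the plate inverted at 37 °C and 600 rpm, keeping liquid on the adhesive. Each time point means turning it upright, averaging nine positions per well at 440 nm, and inverting again. Above all, that film stays on, since it carries my cumulative signal.

Alongside go blanks and 0.1–1.0 mM pyruvate standards, reacted to completion over roughly 24 hours, ideally with depletion checked by HPLC. Their fitted line gives product = (blank-corrected absorbance − intercept) / slope. Conversion is 100 × product / initial acceptor. I must say whether I count oxidizable or actually oxidized residues, which can differ about twofold. Beyond 1.0 mM product, I need less volume per film area and a new calibration.

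Gelling could keep precipitate off the film. After the last reading, I will peel the film, rinse it with water, mount it on a clean plate, and read it and the leftover liquid separately. If much color remains behind, I will lower the oxidase until yield begins to drop.

Then I can choose from the complete curves, remembering that a fast enzyme may die early, and stop where the better one levels off. My film needs leakage and linearity checks, and going past 36 hours means checking standard stability. This measures donor consumption and has little independent validation on polymers, so I want direct product analysis before we order.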